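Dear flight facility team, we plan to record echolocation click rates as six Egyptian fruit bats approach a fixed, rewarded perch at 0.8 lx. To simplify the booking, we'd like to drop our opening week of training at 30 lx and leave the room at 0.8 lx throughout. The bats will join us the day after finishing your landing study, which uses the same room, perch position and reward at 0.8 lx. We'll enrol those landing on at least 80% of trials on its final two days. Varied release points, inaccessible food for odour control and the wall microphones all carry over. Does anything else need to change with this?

A week at 30 lx would ordinarily let the bats discover the perch, learn that it pays and become comfortable flying in the room. These animals will arrive having done all of that, with the same perch position and reward, at the very light level used for recording. With only a day between studies there is little opportunity to forget, and landing on at least 80% of trials over the last two days demonstrates the skill that the bright week was meant to teach.

I wonder whether so much familiarity could suppress clicking, since Egyptian fruit bats see well in dim light and can use spatial memory. Experience may well influence their rates, but the original schedule would also have produced practised bats approaching a known perch. The behaviour being measured is therefore the same, and varied release points continue to discourage a single memorised flight path. Smell gains no new role either, because the inaccessible food stays in place.

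Would anything be lost as a comparison? The 30 lx week was for training, and the stated aim is click rate at 0.8 lx, so no experimental condition disappears. Keeping the room dim actually spares the bats a switch to brighter light and back, which could itself alter their behaviour for a while. The wall microphones carry over too, so there is no new apparatus to get used to and no change in recording geometry.

The enrolment rule does favour competent landers, but that suits a study of successful approaches, and training to proficiency would have selected in much the same way. It is also based on landing success, so animals aren't being picked directly for their click rates.

I can find no job left for the opening week to do, and nothing else needs to change. Drop it, book the room at 0.8 lx throughout, and start recording with the six qualifying bats when they transfer.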